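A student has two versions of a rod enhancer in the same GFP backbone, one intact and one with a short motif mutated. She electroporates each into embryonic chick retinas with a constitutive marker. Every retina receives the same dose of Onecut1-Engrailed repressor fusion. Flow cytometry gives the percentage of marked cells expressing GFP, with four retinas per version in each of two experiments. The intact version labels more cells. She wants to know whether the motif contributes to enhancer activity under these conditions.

Start with what produces each measurement. Away from saturation, write the percentage of positive cells as P = A × B. Here A is that enhancer version's own activity in this tissue state, and B is any general lift that the fusion gives to reporters.

B causes trouble when fusion samples are compared with repressor-only samples. It then appears on just one side of the ratio and can pass for specific induction, so an unrelated cell type's enhancer is needed to measure it.

In this experiment, every retina received the same dose of fusion. Both sides carry the same general lift:

P(intact) / P(mutant) = [A(intact) × B] / [A(mutant) × B] = A(intact) / A(mutant)

The ordinary direct comparison is therefore right, and an unrelated reference would add nothing to it. She should compare log percentages between versions, treating retinas as replicates and experiment as a block, and report the ratio with its confidence interval. A reproducible ratio above 1 supports the conclusion that the motif contributes to activity in the presence of the fusion.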